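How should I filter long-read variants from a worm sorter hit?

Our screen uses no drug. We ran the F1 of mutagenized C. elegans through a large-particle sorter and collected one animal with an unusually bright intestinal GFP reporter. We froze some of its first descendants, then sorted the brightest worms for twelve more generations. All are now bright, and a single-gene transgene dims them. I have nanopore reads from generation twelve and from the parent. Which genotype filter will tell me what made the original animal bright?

Best answer: A line sorted for twelve generations need not contain every mutation that got its founder picked. An F1 can be bright because it is heterozygous for two recessive loss-of-function alleles in one complex, which is called nonallelic noncomplementation. If one suffices when homozygous, sorting fixes it. The other is then dispensable, and selfing purges it if its homozygotes are dead or sterile. Uniform brightness and single-gene rescue both fit that history, and no filter can recover a lost allele.

Sequence the early freeze, subtract parental variants and keep heterozygous as well as homozygous calls. Allow fractions well below 0.5, and retain protein-altering and splice changes in essential genes, even if generation twelve lacks them. Map, then test every remaining candidate by RNAi in the parental reporter strain, remembering that a negative excludes nothing.

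Nobody knows how often partners are lost, so check your case by recreating the leading allele. If its heterozygotes match the founder's brightness, you can stop. If not, run many double heterozygotes and both single heterozygotes through the original gate. Brightness in only the double supports the pair.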